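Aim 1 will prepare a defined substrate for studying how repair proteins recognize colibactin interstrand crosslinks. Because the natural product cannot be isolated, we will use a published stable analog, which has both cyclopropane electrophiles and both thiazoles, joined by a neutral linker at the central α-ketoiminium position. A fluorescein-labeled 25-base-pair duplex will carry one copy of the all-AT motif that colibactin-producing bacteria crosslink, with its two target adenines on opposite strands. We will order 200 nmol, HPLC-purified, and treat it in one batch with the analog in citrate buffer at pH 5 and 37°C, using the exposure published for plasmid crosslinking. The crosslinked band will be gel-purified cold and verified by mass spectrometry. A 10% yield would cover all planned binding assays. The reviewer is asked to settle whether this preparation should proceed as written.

We need 20 nmol of crosslinked duplex from 200 nmol, so we should ask whether the plasmid result supports that yield. One crosslink anywhere holds a plasmid's strands together. Assuming a typical 4,000 base pairs, our duplex is 160 times shorter, so an exposure giving one crosslink per plasmid would crosslink about 0.6% of our molecules at the same rate per base pair. Reaching 10% takes roughly a seventeenfold advantage, or over thirtyfold if we lose half during purification. The published exposure might have produced many crosslinks per plasmid, but a fully shifted band would not tell us how many.

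Could our motif supply that advantage? It was defined with the natural product, whose positively charged central group is well placed to favor the narrow, electronegative minor groove of AT-rich DNA. That is exactly the group the analog replaces. Keeping both cyclopropanes preserves the ability to crosslink, but need not preserve affinity or positioning. We therefore risk getting mostly unreacted DNA, monoadducts or crosslinks elsewhere, and nothing stated rules that out. An intact mass would confirm composition without locating the linked bases.

The other conditions worry me less. A typical 25-base-pair duplex stays paired at 37°C with adequate salt, and unmodified DNA tolerates pH 5 over this sort of incubation. Alkylated adenines can depurinate, but cold purification already addresses that once the reaction ends. Fluorescein is dim at pH 5 and recovers in gel buffer.

I am confident that the single batch is unjustified, though the analog may yet work, so the preparation should not proceed as written. We should first titrate the analog against about a nanomole of duplex at the intended DNA concentration, and map the purified crosslink by cleavage at the alkylated bases. We commit the full order only if at least 10% is recovered with the intended adenines linked.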